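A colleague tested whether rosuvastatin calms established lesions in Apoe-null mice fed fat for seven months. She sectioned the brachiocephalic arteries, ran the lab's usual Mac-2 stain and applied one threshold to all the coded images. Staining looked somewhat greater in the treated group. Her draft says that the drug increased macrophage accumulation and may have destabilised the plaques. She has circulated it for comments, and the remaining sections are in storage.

A Mac-2 signal arises from two things: how many macrophages are present, and what share of them carry galectin-3. That share tends to be low in advanced, untreated lesions, where well over half may be missed, and higher under a statin. Her controls are thus probably the more undercounted group, which could make a reduction look like an increase. Coding the images cannot correct this.

The draft needs the following work.

1. Above all, she should stain the stored sections for CD68 and base the macrophage comparison on that.
2. She should label galectin-3 and nuclei alongside it, then count cells over the full plaque in three to five sections per mouse.
3. For every mouse, she should calculate f = double-positive cells / all CD68-positive cells, and compare it between groups as a phenotype in its own right.
4. She should check that the treated-to-control CD68 ratio roughly equals the Mac-2 ratio × f(control)/f(treated). Hypothetically, a Mac-2 ratio of 1.2, with f at 0.3 in controls and 0.6 on treatment, would mean 40% fewer macrophages. This is only a consistency check, as stained areas and cell counts differ. The values of f must be her own, because published ones come from small groups and may shift with antibody, threshold and site.
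5. She should examine overlap between CD68 and smooth muscle actin. Smooth muscle cells can switch on CD68 and also lose actin, so any claim about origin would require lineage tracing.
6. She should assess collagen, smooth muscle and necrotic core before commenting on stability.

Until then, the draft can describe Mac-2-positive area, but it must state that total macrophage content is unknown. Mac-2 could stand in for the total if f proved high and similar in both groups, which is unlikely after seven months of fat feeding.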